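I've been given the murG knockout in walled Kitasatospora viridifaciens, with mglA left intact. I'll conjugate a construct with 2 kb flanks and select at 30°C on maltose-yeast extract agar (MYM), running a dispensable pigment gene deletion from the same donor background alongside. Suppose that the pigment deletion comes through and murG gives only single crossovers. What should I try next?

Poor mating would be the obvious suspect, but single crossovers and a successful control would clear it. What all my attempts would share is one set of conditions at the moment of gene loss. A mutant can fail to get started under conditions in which it would later thrive, so screening more colonies there may only repeat the failure.

For murG, MYM behaves that way, although MglA can take over the job. I'd risk calling a dispensable gene essential. The rescue isn't something I could deduce: high-sucrose LPMA works, on qualitative evidence and by an unknown mechanism.

My next attempt will therefore be on LPMA, with 20% sucrose, and with 25 mM magnesium chloride and 5% horse serum added after autoclaving. I'll keep the plates for two weeks and stay on LPMA while screening for resistant colonies that have shed the backbone. Only when sensitive PCR shows no intact murG will I transfer them, promptly, to MYM, where they should grow normally.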